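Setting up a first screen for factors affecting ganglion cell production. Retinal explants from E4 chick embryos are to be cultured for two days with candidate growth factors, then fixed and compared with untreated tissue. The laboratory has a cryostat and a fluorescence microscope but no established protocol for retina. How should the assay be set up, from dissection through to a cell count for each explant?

I would culture floating explants and count labelled nuclei in cryosections. Stage the embryos (about HH23), remove the eyes into sterile HBSS, and peel away the mesenchyme and pigment epithelium. Remove the lens and keep each retina whole, because central retina differentiates first. Treat one eye and use its partner as the vehicle control, starting with six pairs per factor.

Culture each retina in 500 µl DMEM/F12 with N2 and antibiotics in a 24-well plate at 37°C and 5% CO2. Omit serum, which can mask effects. Try factors at 10 and 100 ng/ml, refreshed daily, with 10 µM DAPT as a positive control.

After 48 hours, fix in 4% paraformaldehyde for 30 minutes, rinse, sink in 30% sucrose, freeze in OCT and section at 12 µm. Block in 5% serum with 0.1% Triton, apply mouse anti-Brn3a (about 1:200) overnight at 4°C, then secondary (1:500) and DAPI for an hour. Establish the staining on E6 eyes first. Islet1 is a good alternative if you exclude Prox1 positive horizontal cells and confirm hits with Brn3a, since early cholinergic amacrine cells also express Islet1. Avoid neurofilament-M and RA4, which transiently label precursors of every retinal neuron class.

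Count blind, using three fields in each of four spaced sections and avoiding oblique cuts. Report positive nuclei as a percentage of all nuclei, giving one value per explant for paired comparison. Retest hits with EdU and cleaved caspase-3 to separate production from survival.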